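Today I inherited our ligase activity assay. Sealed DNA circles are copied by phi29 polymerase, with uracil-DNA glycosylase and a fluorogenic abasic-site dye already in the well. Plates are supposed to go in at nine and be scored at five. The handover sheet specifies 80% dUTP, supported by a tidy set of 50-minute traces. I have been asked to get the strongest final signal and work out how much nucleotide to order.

I need the winner at eight hours, and those traces cannot identify it. Heavy dUTP loading tends to stay ahead for only about 100 minutes, with fractions under roughly 2% becoming brighter later. I will pencil in 1%, although that estimate may not transfer to our circle. Tomorrow I will run 0, 0.5, 1, 2, 10 and 80%, holding dUTP plus dTTP fixed, and record until five. I will subtract the uracil-free well, rank the final readings, and go lower if 0.5% wins. The order can wait until then.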